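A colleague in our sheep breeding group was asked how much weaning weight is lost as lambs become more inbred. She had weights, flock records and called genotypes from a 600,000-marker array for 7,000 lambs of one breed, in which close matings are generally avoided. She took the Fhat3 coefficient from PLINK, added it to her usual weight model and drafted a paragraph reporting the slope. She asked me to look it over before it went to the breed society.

I would refit with F_ROH, the fraction of the genome in long runs of homozygosity. Fhat3, also called F_UNI, follows common SNPs, but the recessive alleles behind inbreeding depression appear to be mostly rare. Long runs are identical by descent, so even untyped rare alleles within them are homozygous. Chance homozygosity elsewhere acts as measurement error, giving β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). Twice the variance means about half the slope. Flocks that avoid close matings are most affected, and adding lambs will not help.

1. Keep called autosomal genotypes, without imputation or linkage pruning. Drop SNPs below 5% minor allele frequency, and SNPs or lambs with over 3% missingness.
2. Run PLINK with `--sheep --homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`. These thresholds come from human arrays, so revalidate them, for example on simulated sheep genotypes with known segments.
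3. Divide each lamb's summed run length by the sheep autosomal length, in the same units.
4. Regress weight on F_ROH, age, sex and at least ten principal components, retaining the usual flock and family terms. Multiply the slope by 0.0625 for a first-cousin mating. The slope's standard error is roughly residual SD/(√N × SD(F_ROH)).
5. Jointly fit the fractions in 1.5–5 Mb runs and longer runs, plus outside homozygosity, approximately the `--het` coefficient minus F_ROH. Expect similar run slopes and little outside effect. If only the longest runs matter, consider confounding by husbandry.
6. Check linearity across F_ROH bins and, if siblings are very numerous, repeat the regression within families.

Results from other labs are mixed, and sheep may differ from people. Before reporting, compare the slope ratio with the variance ratio and fit both coefficients together. F_ROH should carry most of the effect. If F_UNI does, common variants may matter more in this breed, making it the better choice.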